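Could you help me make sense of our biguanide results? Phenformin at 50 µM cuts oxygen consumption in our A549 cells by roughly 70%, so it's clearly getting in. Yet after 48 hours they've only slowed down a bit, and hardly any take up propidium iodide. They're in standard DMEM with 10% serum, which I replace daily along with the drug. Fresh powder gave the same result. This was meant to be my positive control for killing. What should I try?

Your cells are probably surviving on glycolysis. Standard high-glucose DMEM contains 25 mM glucose, and daily feeding keeps it plentiful, so inhibiting complex I slows growth without exhausting ATP. The drop in oxygen consumption shows that the phenformin is working.

1. Replace glucose with galactose, which forces reliance on respiration. Use glucose-free DMEM with 10 mM galactose, your usual glutamine and 10% dialyzed serum. Alternatively, use about 1 mM glucose and stop the daily changes so that it can run out.
2. Leave out pyruvate. Many DMEM formulations contain 1 mM, which helps cells regenerate NAD+ and keep growing despite complex I inhibition.

The quickest test is one plate comparing 25 mM glucose, 1 mM glucose and galactose, each with vehicle and 10, 50 and 200 µM phenformin. Rinse off the old medium first, and read propidium iodide at 24 and 48 hours. Include floating cells, since aspirating the medium removes dead ones and may already be lowering your counts. If vehicle cells struggle in galactose, adapt them for a few days before dosing.

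If killing is still weak, run 1 µM rotenone or oligomycin in galactose to check that the cells really depend on respiration. If you only need a dependable death control in ordinary DMEM, try 1 µM staurosporine for 24 to 48 hours.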